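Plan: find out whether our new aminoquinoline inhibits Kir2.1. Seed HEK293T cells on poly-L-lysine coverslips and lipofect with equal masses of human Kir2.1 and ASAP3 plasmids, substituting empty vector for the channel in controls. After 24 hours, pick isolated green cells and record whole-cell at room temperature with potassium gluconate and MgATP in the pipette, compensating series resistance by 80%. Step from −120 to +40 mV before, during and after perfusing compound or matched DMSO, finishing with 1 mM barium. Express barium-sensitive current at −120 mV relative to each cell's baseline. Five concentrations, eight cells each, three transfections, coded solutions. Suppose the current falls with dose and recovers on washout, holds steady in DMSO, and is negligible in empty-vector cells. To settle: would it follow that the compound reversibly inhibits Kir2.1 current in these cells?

Our amplifier reports all the current needed to hold the membrane at −120 mV, so let us consider what besides Kir2.1 could supply that current or make it shrink.

HEK293T cells have native conductances, and seals leak. Barium subtraction removes stable leak, and although 1 mM barium is not specific to Kir2.1, the negligible signal in empty-vector cells ties our current to the introduced channel. Rundown is another candidate, because Kir2.1 depends on PIP2, which can decline during whole-cell recording. But MgATP supports its replenishment, the DMSO recordings hold steady, and rundown would hardly reverse whenever we wash out the compound.

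Next we have ASAP3, a voltage sensor, alongside an aminoquinoline that might fluoresce or quench. That could matter in an optical assay, but here fluorescence only helps us choose cells before the compound arrives. The sensor's charge movement produces brief transients rather than a sustained barium-sensitive current, and it is present in the controls too. A green cell lacking the channel would be obvious at baseline.

Large currents could cause a voltage error. As a rough estimate, 5 nA through 5 megohms leaves 5 mV after 80% compensation. That error shrinks as current falls, so it would tend to understate inhibition and could shift apparent potency, but would not create the effect. Likewise, a positively charged aminoquinoline might block outward current more strongly than inward current. Measuring at −120 mV could then hide some inhibition, yet we are supposing that we see it there anyway.

Finally, the compound might act through the pore, through PIP2 or through another cellular intermediate. Each would still count as inhibiting the current, and our claim does not extend to direct binding or selectivity.

I would go ahead as planned. Given those results, the risk of a misleading reading is low, and we could conclude with high confidence that the compound reversibly inhibits Kir2.1 current in these cells under these recording conditions.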